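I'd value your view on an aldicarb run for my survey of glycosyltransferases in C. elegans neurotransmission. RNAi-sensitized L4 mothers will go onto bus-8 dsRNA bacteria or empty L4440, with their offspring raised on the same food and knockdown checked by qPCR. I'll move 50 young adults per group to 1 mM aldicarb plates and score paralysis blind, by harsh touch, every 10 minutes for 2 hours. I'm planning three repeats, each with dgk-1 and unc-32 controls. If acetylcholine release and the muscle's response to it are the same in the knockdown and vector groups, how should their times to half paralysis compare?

I'll start with why time to paralysis normally reports on transmission. Aldicarb enters the worm, inhibits acetylcholinesterase and lets acetylcholine accumulate until the muscles lock. The assay was developed on animals with altered synapses but essentially normal cuticles, so it assumes that the same plate concentration gives the same internal dose over time. The cuticle is a substantial barrier, which is part of why the plates need as much as 1 mM.

Do bus-8 knockdown worms have that barrier? I doubt it. BUS-8 is a glycosyltransferase needed in the epidermis for normal morphogenesis, molting and surface integrity, and reducing its function makes worms more permeable and sensitive to unrelated drugs. Feeding from the mothers onward covers the making of every cuticle, including the adult one, and the epidermis responds well to RNAi. For this not to matter, the knockdown would have to be weak or uptake would have to contribute little to the delay. I wouldn't count on either, and the shift could easily be as large as that of a real synaptic mutant.

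Would the controls warn me? The dgk-1 and unc-32 animals show that the plates can reveal hypersensitivity and resistance, and qPCR shows that the transcript fell. None measures drug entry. Even levamisole wouldn't settle it, because faster entry would resemble a more responsive muscle.

So with release and muscle response unchanged, I expect the bus-8 group to reach half paralysis earlier than the vector group, by an amount that depends on knockdown strength. That would look like increased acetylcholine release while really reflecting faster drug entry. I'd check permeability in parallel by Hoechst 33258 staining of intact worms. Before counting bus-8 as a neurotransmission hit, I'd want an effect from neuron-restricted knockdown with a demonstrably intact cuticle, or from recordings at the dissected neuromuscular junction.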